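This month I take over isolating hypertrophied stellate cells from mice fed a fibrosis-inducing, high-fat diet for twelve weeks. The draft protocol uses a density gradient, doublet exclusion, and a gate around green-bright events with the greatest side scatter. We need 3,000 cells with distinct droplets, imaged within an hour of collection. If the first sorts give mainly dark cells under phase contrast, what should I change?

The obvious worry is deterioration in culture, but imaging within the hour leaves little time for that.

More telling is that the protocol rewards the biggest value of something that merely correlates with droplets. If a cell in bad shape can produce an even bigger value, the selection rule itself will keep delivering bad cells, however carefully the rest is done.

For green stellate cells, the top of the side-scatter range does give mostly opaque cells with no discrete droplets. Whether they're dead or hurt by the sorter remains a hypothesis. I could waste weeks adjusting the digestion, or decide that this diet produces few intact cells, while discarding the better ones on every run.

So I'll change the gate first. I'll replot side scatter linearly, using the 561 nm laser if possible, and sample the medium and high bands separately. After scoring 100–200 cells apiece, I'll draw an upper boundary where the opaque ones take over and keep the medium band, lowering the boundary if too many remain. Half intact is a realistic hope, so I need 6,000–9,000 events before handling losses.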